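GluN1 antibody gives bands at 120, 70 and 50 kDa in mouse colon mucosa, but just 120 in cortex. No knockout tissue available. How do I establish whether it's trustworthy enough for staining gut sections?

Don't trust it for staining yet, although 120 kDa is right for GluN1. Start with a secondary-only blot. If your primary is a mouse antibody, the 50 kDa band is probably endogenous IgG heavy chain, and 70 could be IgM or IgA. A directly labelled or rabbit primary avoids that.

If the bands need the primary, make fresh lysate with plenty of protease inhibitors. Bands that fade suggest degradation, while persistent ones suggest cross-reactivity.

Then validate on identically fixed material, using hippocampus and GluN1-transfected versus untransfected cells (co-express GluN2), plus no-primary and isotype controls on colon. Your best substitute for a knockout is the same cells labelling with an antibody to a different epitope and with Grin1 RNAscope. Peptide blocking won't prove specificity. If the patterns disagree, rely on RNAscope.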